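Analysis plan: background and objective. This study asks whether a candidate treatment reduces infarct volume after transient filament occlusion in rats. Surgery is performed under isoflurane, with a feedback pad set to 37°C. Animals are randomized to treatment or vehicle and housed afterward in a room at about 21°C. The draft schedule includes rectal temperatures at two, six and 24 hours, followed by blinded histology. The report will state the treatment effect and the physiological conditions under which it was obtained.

A hasty report would call the animals normothermic because the pad was regulated and later readings matched. Yet thermoregulation can remain impaired after isoflurane clears. Without warming, we expect minima near 34.5°C about 45 minutes after waking, including in vehicle animals, and checks starting at two hours could miss them. We will not assume compensating fever, which depends on hypothalamic involvement. Even warmed stroke rats may average only 37–38°C.

Because this forecast rests on limited evidence from rats without stroke, we will first pilot recovery in both sham and stroke animals. Implanted loggers will sample every five minutes through 24 hours, and cage-side air temperature will be recorded.

In the main study, cages will sit half over a 37°C mat for about six hours, or longer if cooling recurs. We will compare each animal's minimum, time to minimum and time below 36°C, and report absolute values. Equal cooling will not count as adequate control, since it could enhance a drug's effect. Any claim of benefit will require measured normothermia.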